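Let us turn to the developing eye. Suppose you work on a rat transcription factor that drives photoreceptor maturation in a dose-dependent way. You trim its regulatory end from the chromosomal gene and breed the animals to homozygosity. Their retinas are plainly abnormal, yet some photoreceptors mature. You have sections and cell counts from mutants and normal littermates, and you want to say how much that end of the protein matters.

Ask yourselves how much protein those remaining photoreceptors contain. Some factors turn down their own genes, and you may have cut off the part that does it. A cell with two or three times as much of a poor protein can sometimes scrape through. Your abnormal retina may already be a partly rescued retina.

That is why you bring in a null allele on day one. Mate deletion carriers with null carriers, and a quarter of the pups will be deletion-over-null. Keep breeding homozygotes too, and obtain cells lacking the factor entirely.

Now stain stage-matched cells for a part of the protein you kept, and run intracellular flow. Subtract the null's geometric mean from every value, then divide each mutant by wild type. Whichever of your two deletion genotypes comes closest to one supplies your main comparison. If deletion-over-null animals have less protein and worse retinas, while ordinary null carriers look nearly normal, you have evidence of compensation.

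We know this from one B cell factor, so let your own staining tell you whether it applies.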